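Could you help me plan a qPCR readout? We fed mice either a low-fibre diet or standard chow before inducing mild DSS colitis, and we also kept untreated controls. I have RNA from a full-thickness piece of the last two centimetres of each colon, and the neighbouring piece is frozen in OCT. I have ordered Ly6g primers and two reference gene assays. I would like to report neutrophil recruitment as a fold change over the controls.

Make the frozen tissue your main readout. Distal colonocytes express Ly6G strongly, as RNA and protein, even in healthy mice, whereas proximal epithelium has little or none. Your fold change could therefore mostly reflect epithelium. Normalising to controls will not help, because those colonocytes can expand with inflammation or disappear with ulceration.

1. Stain sections for neutrophil elastase, EpCAM and DAPI, first trying the panel on healthy proximal, healthy distal and inflamed colon.
2. Compare mice at the same distance from the anus.
3. Exclude EpCAM-positive cells, then count elastase-positive cells, checking some for ring-shaped or lobed nuclei. Score those within epithelium or crypt abscesses by eye.
4. Divide each mouse's total by the millimetres of muscularis mucosae examined, since oedema inflates area. Untreated mice should score near zero.

Use the RNA for supporting Csf3r and Cxcr2 assays, remembering that a homogenate cannot tell you which cells made a transcript. The epithelial evidence comes mainly from small groups of female BALB/c mice, so add Ly6G to your pilot stain to see the pattern in your own colony.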